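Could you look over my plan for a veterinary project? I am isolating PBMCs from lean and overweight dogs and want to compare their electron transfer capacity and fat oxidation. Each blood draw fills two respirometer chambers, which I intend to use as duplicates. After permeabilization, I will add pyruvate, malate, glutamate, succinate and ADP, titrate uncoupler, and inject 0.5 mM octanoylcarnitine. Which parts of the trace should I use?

Your octanoylcarnitine arrives when the cells are already uncoupled. In human PBMCs, that addition can depress flux, leaving the final plateau below capacity. The evidence is limited to example traces, and dog cells need their own test.

Give your two chambers different jobs. Keep octanoylcarnitine out of the first, and read capacity on your other four substrates at optimal uncoupler. Keep the second coupled and add ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. The rise from the low-malate plateau to the cytochrome c plateau estimates fat oxidation.

Then bring both to an uncoupled state with succinate, glycerophosphate and rotenone. If they disagree, recheck the uncoupler dose. Agreement cannot clear the NADH pathway, which rotenone has blocked.

On spare cells, try your original late injection alongside a vehicle control to account for drift. Subtract antimycin-resistant consumption from the readings immediately on either side, and calculate the loss as 1 − (after/before). A fall would not by itself mean that a dog oxidizes fat poorly.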